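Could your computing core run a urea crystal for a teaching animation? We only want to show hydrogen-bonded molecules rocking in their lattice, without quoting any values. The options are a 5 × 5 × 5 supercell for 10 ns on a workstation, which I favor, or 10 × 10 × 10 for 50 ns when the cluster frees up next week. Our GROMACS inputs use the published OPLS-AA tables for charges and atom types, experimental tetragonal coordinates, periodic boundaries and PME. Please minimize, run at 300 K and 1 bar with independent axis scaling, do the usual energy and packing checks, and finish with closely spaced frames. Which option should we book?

A trajectory records how atoms move under a chosen force field in a repeating box. The animation will present that motion as urea molecules rocking in a hydrogen-bonded crystal. For that to be fair, the box must accommodate the interactions, the lattice must hold together, and the frames must resolve the motion.

Is the smaller box big enough? Urea's cell measures about 0.56 by 0.56 by 0.47 nm and holds two molecules, so five repeats give 250 molecules in roughly 2.8 by 2.8 by 2.35 nm. GROMACS needs the cutoff, including its neighbor-list buffer, to stay below half the shortest edge, about 1.17 nm. An ordinary 1.0 nm cutoff fits with room for modest contraction, whereas 1.2 nm would not. PME handles the longer-range electrostatics.

Will the model keep the crystal intact? This is the least certain step, since OPLS-AA was developed mainly for liquids and may prefer somewhat different cell dimensions. But you start from the experimental structure, let the axes relax independently, and already plan to inspect energy and packing. A shift of a few percent would not alter the lesson, and a rearrangement large enough to mislead students would show in those checks. A larger box would use the same force field, so it offers no remedy for poor parameters.

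Could 10 ns be too short? Molecular rocking takes around a picosecond or less, so the run spans thousands of oscillations, and your closely spaced final frames are the right way to display them. The small cell does omit long-wavelength vibrations, which could matter for calculated thermal properties, but you are quoting no values and the motion of interest is local.

What would the cluster buy, then? Eight times the molecules for five times as long means about forty times the computation, plus a week's wait, for a close-up that should look much the same.

Book the 5 × 5 × 5 supercell for 10 ns on the workstation, with the cutoffs at 1.0 nm.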